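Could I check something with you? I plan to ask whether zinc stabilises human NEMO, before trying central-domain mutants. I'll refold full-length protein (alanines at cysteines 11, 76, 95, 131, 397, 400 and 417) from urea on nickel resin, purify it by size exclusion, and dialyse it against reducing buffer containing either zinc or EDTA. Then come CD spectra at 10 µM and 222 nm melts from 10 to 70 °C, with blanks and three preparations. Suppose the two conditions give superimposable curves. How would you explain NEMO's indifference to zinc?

Let's start by marking where zinc would bind. NEMO has a C-terminal CCHC zinc finger, roughly residues 390 to 419, whose ligands are Cys397, Cys400, His413 and Cys417. When we put the substitutions beside that list, three of the four ligands have become alanine. The histidine and neighbouring Cys396 cannot rebuild the site. Even if we gave the 10 µM protein a large excess of zinc, we would expect only weak, stray binding, so the finger would be empty in both buffers.

Could the alanines also disturb the rest of the protein? The other four lie in the N-terminal portion, and alanine is small and favours helices. They might shift the melt by a few degrees, but that shift would appear in both conditions and would not explain the missing zinc response.

Now let's ask what we would see with an intact finger. It is about 30 of 419 residues and contributes roughly ten helical residues, against perhaps 200 to 300 in the coiled coils. That is about 3 to 5% of the 222 nm signal, some of which may survive without zinc, and it is comparable to our concentration error. The finger also sits beyond a flexible linker, so it could be strongly stabilised while the main melting transition barely moves.

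We would therefore explain superimposable curves by the construct having lost its zinc site, and they would not show that native NEMO is indifferent to zinc. We should restore Cys397, Cys400 and Cys417, refold with a slight excess of zinc and TCEP (millimolar DTT competes for zinc), and confirm about one zinc per chain after removing free metal. Then we can repeat the EDTA comparison, with the present mutant as a nonbinding control and an isolated finger peptide to reveal local folding that full-length CD could miss.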